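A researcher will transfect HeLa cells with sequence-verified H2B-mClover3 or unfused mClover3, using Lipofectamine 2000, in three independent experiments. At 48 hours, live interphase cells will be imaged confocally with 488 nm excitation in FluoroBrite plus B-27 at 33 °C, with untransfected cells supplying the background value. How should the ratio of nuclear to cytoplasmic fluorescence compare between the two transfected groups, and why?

Let's follow each protein from the ribosome. Unfused mClover3 folds into a barrel of about 27 kDa with no targeting signal. It is small enough to diffuse through nuclear pores over minutes, and nothing holds it on either side, so its concentrations even out. H2B-mClover3 is instead picked up by import receptors, carried into the nucleus and deposited in nucleosomes. Most of it stays bound for hours, leaving only a small, newly made pool in the cytoplasm.

Over 48 hours, our cell probably divides once or twice, so we should ask whether the bulky tag disturbs chromosome packing or segregation. Very high expression might, but the fusion is normally mixed with abundant native H2B, and HeLa cells generally divide well with it. To change our comparison, most labelled cells would have to lose nuclear retention of the histone. An occasional delayed division won't do that. During mitosis, the fusion rides on the chromosomes into the daughter nuclei, while free mClover3 re-equilibrates after the envelope reforms.

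Next, our cell moves into FluoroBrite with B-27 and cools to 33 °C. Its metabolism and active transport slow somewhat, but its envelope stays intact, its histones stay bound and diffusion barely changes. When we image it in interphase, both proteins are still where they were in the incubator.

We therefore expect a much higher background-corrected nuclear to cytoplasmic ratio for H2B-mClover3, because import and chromatin binding concentrate it in the nucleus. As rough estimates, unfused mClover3 should give 1 to 1.5, and the fusion should give ten or more. The fusion's exact value will be sensitive to background subtraction because its cytoplasm is so dim, but the direction of the difference will be clear.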